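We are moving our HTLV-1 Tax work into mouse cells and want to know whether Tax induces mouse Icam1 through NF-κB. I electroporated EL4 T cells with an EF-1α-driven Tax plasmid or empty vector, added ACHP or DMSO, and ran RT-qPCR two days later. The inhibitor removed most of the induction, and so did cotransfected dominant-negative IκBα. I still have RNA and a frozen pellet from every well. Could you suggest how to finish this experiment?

Start with those pellets, because you need to know how much Tax protein each well contained. In T cells, NF-κB activity helps keep Tax stable. Both of your treatments can therefore deplete it, even with an EF-1α promoter, and a gene induced by an entirely different route would fall too. An NF-κB-defective Tax mutant would share that weakness.

This effect is known from a few cultured T-cell lines, and laboratories differ in what they find, so check whether it happens in EL4.

1. Blot for Tax in every condition, using the pellets harvested with your RNA. Include a lysate dilution series to confirm that the bands are in the linear range. If Tax is unchanged, this concern does not apply and you can read your qPCR as usual.
2. Measure Tax mRNA. A larger loss of protein than of transcript suggests a post-transcriptional effect, and a cycloheximide chase can test stability.
3. If Tax has fallen, repeat the experiment alongside uninhibited cells given decreasing amounts of wild-type plasmid. Keep total DNA constant with empty vector, and plot Icam1 fold induction against measured Tax protein.
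4. For each blocked sample, read the expected induction from that curve at its own Tax level. Calculate the fraction retained as (observed fold change − 1) / (expected fold change − 1). Simply dividing Icam1 by the Tax signal is unsafe because the response may be nonlinear.
5. Run a short ACHP time course and see whether nascent Icam1 RNA drops before Tax does.

Step 4 carries the conclusion. A fraction near one means that Tax depletion could explain your result, while a fraction well below one supports an additional role for NF-κB. If the expected induction is close to baseline, the comparison cannot decide.

For now, report that blocking NF-κB reduced Icam1 induction, which could reflect weaker downstream signaling, less Tax protein, or both.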